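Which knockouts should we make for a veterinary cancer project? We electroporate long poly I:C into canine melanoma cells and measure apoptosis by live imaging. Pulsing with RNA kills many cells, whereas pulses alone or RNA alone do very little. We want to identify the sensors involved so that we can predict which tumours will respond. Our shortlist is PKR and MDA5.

Deaths like these can arise from two cooperating signals: PKR halts translation, draining cFLIP, and endosomal TLR3–TRIF signalling then activates caspase 8 unchecked. Cytoplasmic delivery and harmless external RNA therefore cannot exclude endosomes.

Compare parental cells with PKR, TRIF and double knockouts over 3–24 hours, and test six-hour pretreatment with 20 µM chloroquine, checking that stress granules persist. Also apply external poly I:C and drug-activated PKR singly and jointly. Joint fractional survival below the product of the individual survivals suggests synergy. The evidence is from HeLa, so check your line, including a TLR3 knockout.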